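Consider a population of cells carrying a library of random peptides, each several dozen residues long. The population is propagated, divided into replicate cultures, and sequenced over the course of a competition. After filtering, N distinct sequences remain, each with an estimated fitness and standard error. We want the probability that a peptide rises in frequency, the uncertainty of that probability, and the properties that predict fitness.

The library was propagated between being randomized and being read. Randomization makes independent founders, whereas copying makes mutant relatives, which can pass filters and enter every replicate. Nonrandom construction can also make relatives. The N sequences thus represent F independent draws, with F ≤ N.

Suppose family i has mᵢ members sharing an outcome yᵢ, equal to one for a hit and zero otherwise. Counting sequences gives Σmᵢyᵢ/N, so a family holding a fifth of the sequences controls a fifth of the scale. If founders succeed with probability h regardless of family size, the variance is h(1 − h)Σmᵢ²/N². This exceeds the assumed h(1 − h)/N whenever any family has multiple members. Typical family sizes are not well established, so we must recover our own.

Two independent residues match with probability Σp², where p denotes residue frequencies. Unrelated peptides with L random positions therefore differ at about L(1 − Σp²), typically 0.94L, while relatives differ at very few. Accordingly, compute and plot pairwise mismatches, flanks included, using edit distance if lengths vary. Any cutoff in the gap yields the same single-linkage clusters, so scan cutoffs and choose one on that plateau. Failing that, inspect alignments and report sensitivity. Tabulate the sizes and hits of the resulting families.

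Each founder should now contribute once. Choosing its fittest descendant would select favorable error, so choose the one with the largest w = 1/SE². With k representatives rising significantly, report k/F, its binomial interval, and both N and F.

Shared ancestry likewise calls for a family random effect in regressions. For R², fit family means Σwx/Σw with weights Σw. Since many singletons shrink mixed-model residuals, confirm the conclusions using representatives.

This argument does not cover designed variants or very short peptides. It also cannot recover undetected lineages, so k/F estimates how often detectable families beat the population mean.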